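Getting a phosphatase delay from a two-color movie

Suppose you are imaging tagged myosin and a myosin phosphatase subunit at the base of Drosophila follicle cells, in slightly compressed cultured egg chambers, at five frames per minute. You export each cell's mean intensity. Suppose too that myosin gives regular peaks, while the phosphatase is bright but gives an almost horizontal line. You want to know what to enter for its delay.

Check the measurement area before changing the microscope settings. A nearly horizontal cell mean is normal for this phosphatase, even as it pulses at the myosin patch. Where does the patch's extra signal come from? The rest of the basal surface is the leading candidate, ahead of a cytoplasmic contribution too slight to shift the mean.

Draw a small square within the medial myosin accumulation and keep it fixed relative to the cell. Export both channels, overlay them on the cell means, and repeat at another size. After bleach correction and division by the mean, locate the maximum of corr[myosin(t), phosphatase(t + τ)]. Expect a positive τ of about one minute, or five frames, with the phosphatase following.

Check for contraction and focus effects with an inert fluorophore, and verify the tag against antibody staining across pulse stages. Describe the result as local enrichment unless the integrated loss outside the patch approximately matches the gain inside. Enter the delay obtained from the square.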